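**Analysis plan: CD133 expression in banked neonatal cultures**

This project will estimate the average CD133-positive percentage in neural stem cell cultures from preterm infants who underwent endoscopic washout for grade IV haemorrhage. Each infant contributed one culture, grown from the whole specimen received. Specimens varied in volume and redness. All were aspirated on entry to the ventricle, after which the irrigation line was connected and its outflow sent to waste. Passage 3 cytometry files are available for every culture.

We will analyse all cultures as one group. Separation by fluid source would be necessary if any specimen included irrigation outflow, which gives markedly lower CD133 percentages and would depress the average. Here, every specimen was taken before the line was connected, so neither a larger volume nor a paler colour indicates added irrigant.

We will apply one gating strategy to live single cells, calculate each infant's CD133-positive percentage, and report the individual values with their mean and 95% confidence interval. No exclusion or adjustment for collection stage is needed.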